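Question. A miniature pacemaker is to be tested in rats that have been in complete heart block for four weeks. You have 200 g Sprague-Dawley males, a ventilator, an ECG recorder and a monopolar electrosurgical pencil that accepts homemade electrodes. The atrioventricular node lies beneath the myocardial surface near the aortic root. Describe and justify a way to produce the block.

Model answer. A buried target invites us to push an electrode down to it. But whatever coagulates tissue from within is liable to become glued there, and freeing it can turn a small puncture into a laceration. With a needle in the rat heart, the resulting hemorrhage can kill the intended pacemaker recipients on the day of ablation.

This node can be destroyed without penetration, so I would work from outside. I would round and polish one end of a wire 0.8 mm wide and about 3 cm long, and secure it to the pencil with insulating tape. A 2 mm tip is too broad, usually contacting the aorta and causing a lethal bleed.

Entering between the right third and fourth ribs, I would move the auricle aside with a swab and set the tip lightly between the fat pad and aorta. After 20 W for 5 seconds in coagulation mode, P waves should run independently of a slow, regular escape rhythm. Since laboratories disagree about technique, I would verify survival and four-week block in a small batch before committing any devices.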